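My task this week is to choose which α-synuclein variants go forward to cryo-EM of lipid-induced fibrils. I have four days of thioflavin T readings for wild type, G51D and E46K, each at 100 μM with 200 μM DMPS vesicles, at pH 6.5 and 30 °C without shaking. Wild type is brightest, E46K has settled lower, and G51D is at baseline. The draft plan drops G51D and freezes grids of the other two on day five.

I cannot choose samples from four days of data. Under these conditions G51D may not start rising until about 200 h, and E46K can climb again after 300 h. Either may reach 50 or more times the wild-type signal. We could discard a fibril former and image the others at an intermediate stage.

I will rerun all three for at least 400 h, programming 600 h, in a foil-sealed nonbinding plate with 0.01% sodium azide. The gain must put the wild-type plateau below 1% of the detector range, or saturation could look like completion.

I need a starting circular dichroism spectrum, then spare wells for spectra and electron microscopy at 200, 400 and 600 h. That includes wild type, whose fibrils can widen while fluorescence holds steady.

A late riser earns cryo-EM time if it repeats with an independent protein preparation, gains β-sheet signal near 218 nm and shows fibrils. Brightness will not tell me how much material there is, so I will measure the remaining soluble protein. Each grid gets labeled with its sample age, since even 600 h does not prove maturation is over.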